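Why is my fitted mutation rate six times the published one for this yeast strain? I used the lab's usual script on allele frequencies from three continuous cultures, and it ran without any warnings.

My best guess is that the script is counting mutants already present, or assay background, as new mutations, though I can't be sure without seeing the curves. A run without warnings only means that it found a fit.

Look first at your earliest samples and an ancestor control. Many scripts assume a starting frequency of zero, so any early signal inflates the rate. A flat baseline that also appears in a fresh control suggests false positives and needs a background term. If the control is clean but the cultures rise early and together, especially from a shared starter, suspect mutants in the inoculum and measure their frequency in a frozen sample.

Next, check that the two rates mean the same thing. Yours may cover every mutation giving a phenotype, while the published one covers a single site or mutation type. Check the script's dilution rate, population size and time units too. Generations equal hours times dilution rate divided by ln 2, so at 0.12 per hour, confusing rates per hour and per generation gives almost exactly sixfold.

The third candidate is selection. If the script assumes neutrality or fixes fitness too low, it credits the mutants' growth to mutation. Neutral mutants accumulate roughly linearly, whereas favoured ones curve upwards. If yours curve, fit fitness as well, or measure it by competition under the same conditions.

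Also see whether the script uses a Wright-Fisher model, with discrete generations and constant population size. In chemostats, with a mutant advantage near 10%, that can fit well and get fitness right yet inflate the rate severalfold, because the rate absorbs errors in the sweep's timing. This is unlikely under very weak selection.

The gap could also be within your uncertainty, because rate and fitness trade off strongly. Fit each culture separately to see whether one drives the result, then fix the rate at the published value and refit the other parameters. If that fits about as well, you have no real disagreement.

I'd check the units and plots today, then give the script simulated data with a known rate and fitness near yours. Use a chemostat model with start-up, nutrient-dependent growth and washout, since the script's own model would hide its bias. If the rate comes back high, divide yours by that factor or refit with the chemostat model. If everything holds, the difference may be real, since nutrient limitation can change mutation rates. A fluctuation assay with 24 to 48 cultures under the published conditions, if your mutants are selectable, will show whether your stock itself differs.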